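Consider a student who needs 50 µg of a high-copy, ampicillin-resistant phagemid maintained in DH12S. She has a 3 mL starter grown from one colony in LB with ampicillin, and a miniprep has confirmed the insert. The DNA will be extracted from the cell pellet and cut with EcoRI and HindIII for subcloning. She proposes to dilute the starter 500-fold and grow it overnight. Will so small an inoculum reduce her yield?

It will not. Dilution is a concern when DH12S has been infected with M13KO7 helper to secrete single-stranded DNA. In that procedure, yield follows the number of cells initially infected. Infection near OD600 0.6 gives several times more than infection at 0.05–0.1, surplus helper does not compensate, and expanding the infected culture can eliminate the product. Laboratories differ in their experience of this, so anyone making single strands should compare diluted and undiluted cultures on a gel.

This student, however, is recovering double-stranded DNA from uninfected cells. Without helper, a phagemid replicates as an ordinary plasmid and passes to daughter cells, so growth does multiply her product. She should follow the usual procedure.

1. Add 100 µL of starter to 50 mL of LB containing 100 µg/mL ampicillin in a 250 mL flask.
2. Shake at 37 °C and 225 rpm for 12–16 hours.
3. Pellet the cells at 6,000 × g for 15 minutes and discard the medium.
4. Resuspend them in a plasmid midiprep kit's buffer containing RNase A, using the specified volume.
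5. Add alkaline lysis buffer, invert gently, and wait no longer than five minutes. Vortexing would shear chromosomal DNA into the preparation.
6. Add neutralization buffer, mix, and clear the lysate by centrifugation or filtration.
7. Load an equilibrated anion-exchange column, then wash and elute as the manufacturer directs.
8. Add 0.7 volumes of isopropanol and centrifuge. Wash the pellet with 70% ethanol, dry it briefly, and dissolve it in 10 mM Tris at pH 8.0.
9. Measure the absorbance, taking an A260 of 1 as 50 µg/mL and looking for an A260/A280 near 1.8.
10. Digest a sample with both enzymes and confirm the fragment sizes on an agarose gel before cutting the rest.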